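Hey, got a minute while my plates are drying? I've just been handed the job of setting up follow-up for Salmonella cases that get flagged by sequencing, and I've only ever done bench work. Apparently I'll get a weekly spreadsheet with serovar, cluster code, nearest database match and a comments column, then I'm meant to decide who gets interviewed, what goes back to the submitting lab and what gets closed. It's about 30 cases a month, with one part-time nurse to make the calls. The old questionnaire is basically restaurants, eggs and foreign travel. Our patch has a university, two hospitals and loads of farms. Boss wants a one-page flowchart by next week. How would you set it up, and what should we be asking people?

I'd build it around one weekly triage, and try to give everyone a short interview. Thirty cases at about 20 minutes each is ten hours a month, so allow roughly double with chasing. Call on first notification if you can, because food memories fade while you wait for sequencing.

Your flowchart can ask these in order:

- Is it urgent? Typhi, Paratyphi, invasive disease, possible hospital acquisition, or a case who handles food, gives care or attends nursery gets same-day attention from your health protection lead.
- Is the result doubtful? Mixed sequence, mismatched details or several matching isolates processed together go back to the lab.
- Does it match a control strain, such as Typhimurium ATCC 14028 or LT2? Ask each lab that handled it which controls it used and when, and ask the patient about lab exposure. Cover food and animals too, because descendants of 14028 also circulate outside labs and can match stocks exactly. Keep a symptomatic patient as a provisional case, even with no lab link, unless independent evidence shows contamination.
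- Is it clustered? Two or more cases within about five SNPs or alleles, or your reference lab's threshold, get a full interview, and shared exposures go to environmental health. Unrelated 14028 cases can be identical, so don't link those on sequence alone.
- Is it none of these? Close after the short interview and hygiene advice, or three failed calls and a letter, and reopen if a match appears.

For the seven days before onset, keep your existing questions and add:

- Ask about their job, course and placements, including whether they or a housemate work or study in a microbiology lab or transport biological waste.
- Cover livestock, backyard poultry, reptiles, feeder rodents and raw pet food.
- Include chicken, pork, salads, sprouts, raw milk, private water supplies and where they shop.
- Record hospital stays, events and ill contacts, along with onset date and permission to call again.

If the nurse gets swamped, send sporadic cases an online form. Keep one running log, since clusters often build over months, and treat the nearest database match as a lead only. Try last month's spreadsheet on the draft before your boss sees it.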